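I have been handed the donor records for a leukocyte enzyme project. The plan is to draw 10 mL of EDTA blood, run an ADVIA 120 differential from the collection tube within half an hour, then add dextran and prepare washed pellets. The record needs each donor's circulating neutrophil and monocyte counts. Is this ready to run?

I pause at seeing cell isolation alongside identification by a stain, since cells that have been through an ordeal may no longer display what identifies them. Impaired T cells in tumours can escape a receptor-binding probe, probably because their receptors are too sparse or bind too weakly.

The version I know for this analyser is that dextran sedimentation makes neutrophils release myeloperoxidase, after which some are read as monocytes. But that requires the isolation to happen before the measurement. My sample comes straight from the collection tube, before any dextran goes in, and fresh, unprocessed blood does not have this problem. The record also asks about the donor's circulation, which is exactly what that tube represents.

The plan is ready. I will mix the tube, run the ordinary automated differential, enter its neutrophil and monocyte counts, and start the sedimentation.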